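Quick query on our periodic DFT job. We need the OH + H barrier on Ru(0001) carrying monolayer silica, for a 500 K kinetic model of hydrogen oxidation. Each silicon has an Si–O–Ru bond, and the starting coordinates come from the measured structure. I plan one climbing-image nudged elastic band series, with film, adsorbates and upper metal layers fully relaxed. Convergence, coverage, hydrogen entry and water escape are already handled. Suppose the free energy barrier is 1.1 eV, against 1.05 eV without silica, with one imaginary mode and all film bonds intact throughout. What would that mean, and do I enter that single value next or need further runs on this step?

The silica is meant to act as a cover, but it also brings its own degrees of freedom. A weakly held film could lift or slide during relaxation, making the barrier depend on a height that the real film might not adopt. Your monolayer is anchored through an Si–O–Ru bond at every silicon, so chemical bonds fix its height and registry. With measured starting coordinates and those bonds intact, full relaxation represents local flexing, and there is no reason to scan film positions.

The linking oxygens could also accept hydrogen, making the film a reactant. They are already bonded to both silicon and ruthenium, however, and nothing you describe suggests that a link opens to form a silanol. They also occupy metal sites and modify neighbouring ruthenium atoms, but those effects are included in your calculation. The film's other roles, crowding adsorbates and restricting traffic, belong to the coverage and transport work you have already done.

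The band itself favours the path nearest its initial guess. For a short hydrogen transfer to neighbouring OH there is little room for a very different route, and a converged climbing image with one imaginary mode is the usual evidence for the saddle. The fixed lower metal layers are too remote to matter much.

At 500 K, kT is about 0.043 eV, so an extra 0.05 eV lowers the rate constant roughly threefold. That difference is comparable to ordinary DFT uncertainty, even allowing for some error cancellation between the two surfaces, so it does not establish real inhibition.

Enter 1.1 eV as the 500 K free energy barrier, with no further runs on this step. It means that the anchored monolayer leaves the intrinsic OH + H barrier essentially unchanged. I am confident that the single value is adequate for your model.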